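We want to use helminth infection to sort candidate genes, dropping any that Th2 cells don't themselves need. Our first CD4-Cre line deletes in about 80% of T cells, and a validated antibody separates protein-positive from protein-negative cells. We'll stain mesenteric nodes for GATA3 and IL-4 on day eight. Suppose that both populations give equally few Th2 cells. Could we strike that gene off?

Incomplete deletion would ordinarily raise fears of a diluted phenotype, but your antibody lets you score the populations separately. My concern is that your reference cells depend on their neighbours. When a response runs on a signal that the responders supply, disabling most of them can leave the intact remainder without enough stimulus.

Th2 cells promote further Th2 differentiation through IL-4. If the deleted 80% can't provide it, the cells that escaped Cre will probably go short and fail too. The gap between them shrinks, and you could discard exactly the sort of gene you are seeking.

So keep it on the list, because equal failure doesn't exclude a cell-intrinsic requirement. Compare the escapers with cells from separate, equally infected control mice. If they are impaired, let mixed marrow chimeras decide. Give irradiated CD45.1 hosts equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow, which should raise gene-sufficient cells from 20% to 60%. Wait at least eight weeks, infect, and compare GATA3+ IL-4+ frequencies between donors within each mouse, excluding host cells. Mutant cells that lag beside responding controls have an intrinsic defect. If both do poorly, lower the mutant share, and drop the candidate only if both respond normally.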